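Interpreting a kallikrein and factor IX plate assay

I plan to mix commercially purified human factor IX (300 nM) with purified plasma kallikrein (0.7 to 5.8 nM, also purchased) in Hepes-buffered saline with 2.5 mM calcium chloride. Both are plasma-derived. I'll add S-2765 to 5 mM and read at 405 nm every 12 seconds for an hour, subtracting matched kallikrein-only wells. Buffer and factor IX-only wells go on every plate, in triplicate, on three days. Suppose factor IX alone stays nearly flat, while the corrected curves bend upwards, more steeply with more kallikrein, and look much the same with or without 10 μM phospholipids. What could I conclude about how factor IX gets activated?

Upward curvature means that active enzyme is accumulating, so a fixed amount of contaminating protease cleaving S-2765 won't explain it. That would give a straight line, largely removed by your controls. Factor IXa is a poor amidase, but at very roughly 0.1 to 1 turnover per second, 100 nM would release 0.6 to 6 μM nitroaniline a minute, which is readable. Trace factor X could amplify the signal, but its activation by factor IXa should be strongly stimulated by phospholipid, which you don't see.

The more serious alternative is factor XIa in the kallikrein, since the two are related and can copurify. It would also scale with dose and ignore phospholipid. At 0.1% of your top dose, about 6 pM, and roughly 0.1 to 1 turnover per second, it would make 2 to 20 nM factor IXa in an hour. That would be a small signal, though 1% contamination could matter. Kallikrein would be a thousand times more abundant at the 0.1% level and needs only about 0.005 turnovers per second to make 100 nM, which is plausible for this known, slow activator of factor IX.

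Kallikrein also cleaves S-2765 itself. At a rough 10 turnovers per second, 5.8 nM releases about 200 μM in an hour, giving an absorbance of 1 to 2. The substrate won't run out, but the reader could saturate, so use only the linear range of the raw readings. The 5 mM substrate also competes with factor IX, slowing activation rather than creating it.

The likeliest reading is that kallikrein activates factor IX directly, in a dose-dependent way, without needing phospholipid or added cofactors. Strictly, you have shown this for the kallikrein preparation, so confirm that a selective kallikrein inhibitor prevents it while a factor XIa-blocking antibody does not. These curves won't establish cleavage sites, calcium dependence or importance in plasma.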